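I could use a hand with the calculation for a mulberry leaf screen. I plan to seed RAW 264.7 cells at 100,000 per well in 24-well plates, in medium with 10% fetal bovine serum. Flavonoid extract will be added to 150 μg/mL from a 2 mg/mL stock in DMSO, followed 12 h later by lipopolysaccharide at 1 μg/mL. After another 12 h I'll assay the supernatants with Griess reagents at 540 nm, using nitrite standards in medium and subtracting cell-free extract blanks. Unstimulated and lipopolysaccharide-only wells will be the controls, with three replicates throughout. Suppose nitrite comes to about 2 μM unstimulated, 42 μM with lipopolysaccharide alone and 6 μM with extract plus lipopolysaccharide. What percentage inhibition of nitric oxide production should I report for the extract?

You shouldn't report a percentage inhibition for the extract from this design. The arithmetic gives (42 − 6) / (42 − 2) × 100 = 90%, but the solvent alone could produce that fall.

The question is how much DMSO comes in with the extract. At around 0.1% it would be of little concern. However, going from 2 mg/mL to 150 μg/mL is only a 13.3-fold dilution, or 75 μL of stock per mL, so the treated wells will contain 7.5% DMSO. RAW 264.7 cells are usually kept at or below about 0.1–0.5%. After 24 hours at 7.5%, many will probably be dead or badly impaired, and DMSO also suppresses the response to lipopolysaccharide at concentrations below those that kill.

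Both effects lower nitrite, just as an anti-inflammatory compound would. Your lipopolysaccharide-only wells contain no DMSO, so the effect doesn't cancel, and the cell-free blanks correct only for the extract's absorbance. You could get 6 μM with a completely inactive extract. Adding a 7.5% vehicle control would reveal the damage, but would probably leave too little response to measure inhibition against.

Make a more concentrated stock instead. A 150 mg/mL stock gives 0.1% DMSO at your dose, and 30 mg/mL gives 0.5%. If the extract won't dissolve that well, lower the dose. Put the same DMSO concentration in every well, including both controls, and measure viability at the end of treatment. An ATP assay or live-cell count is suitable, since flavonoids can reduce MTT directly.

For doses that leave viability intact, calculate inhibition as 100 × (stimulated vehicle − stimulated extract) / (stimulated vehicle − unstimulated vehicle), and report that value.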